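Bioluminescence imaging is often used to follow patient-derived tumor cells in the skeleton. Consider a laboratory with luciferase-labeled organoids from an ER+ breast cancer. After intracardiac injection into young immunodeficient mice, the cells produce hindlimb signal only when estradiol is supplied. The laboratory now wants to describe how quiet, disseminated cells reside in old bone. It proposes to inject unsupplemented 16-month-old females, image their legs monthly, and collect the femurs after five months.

This design must first establish that the cells stay quiet in old animals. Estrogen dependence reflects the host as well as the tumor. Some ER+ cells that need estradiol in young mice form growing metastases throughout the body, including the brain, in mice older than a year. Removing the ovaries does not reliably prevent this.

Begin with a pilot of four groups: young ovariectomized mice with and without estradiol, and unsupplemented aged mice with and without ovaries. Comparing the two unsupplemented, ovariectomized groups shows the effect of age. Image whole animals for several months, measuring head and body separately against a tumor-free control. A steadily rising signal indicates outgrowth. Examine bones and other organs ex vivo to locate it, since body signal alone does not identify the site.

Write humane endpoints on the assumption that most aged animals could develop substantial systemic disease before the planned harvest. Evidence for this behavior comes largely from FGFR1-amplified lines in NSG mice, so only the pilot can show whether it extends to these organoids.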